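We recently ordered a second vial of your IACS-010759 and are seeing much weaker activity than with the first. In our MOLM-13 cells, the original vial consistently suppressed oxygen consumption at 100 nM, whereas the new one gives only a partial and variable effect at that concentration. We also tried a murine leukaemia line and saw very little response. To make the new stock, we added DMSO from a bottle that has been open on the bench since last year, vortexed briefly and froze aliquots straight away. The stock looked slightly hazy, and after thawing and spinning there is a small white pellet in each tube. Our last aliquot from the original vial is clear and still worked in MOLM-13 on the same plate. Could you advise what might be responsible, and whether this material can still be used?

The likeliest cause is undissolved compound. Open DMSO absorbs water, which lowers solubility, and the haze and pellet suggest your cells received a low, variable dose.

The material is probably recoverable. Warm an aliquot, pellet included, to 37 °C and sonicate for 5 to 10 minutes. If solid remains, add a measured volume of fresh anhydrous DMSO and repeat until spinning leaves no pellet. Aliquots may contain unequal amounts, so pool and redissolve them all, then compare with the original in MOLM-13 at 1 to 300 nM.

If it stays hazy or weak, send us both lot numbers so we can investigate and discuss replacement. Use fresh DMSO for future stocks.

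Mouse cells can need several micromolar IACS-010759 even from a good stock, so titrate that line to about 10 µM, with rotenone as a positive control. Choose the lowest dose that abolishes maximal (FCCP-stimulated) respiration.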